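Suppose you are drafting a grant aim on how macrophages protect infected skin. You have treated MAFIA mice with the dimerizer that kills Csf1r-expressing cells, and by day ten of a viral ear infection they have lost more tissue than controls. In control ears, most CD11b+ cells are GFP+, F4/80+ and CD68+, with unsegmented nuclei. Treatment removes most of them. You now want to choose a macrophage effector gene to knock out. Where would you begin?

I would begin by finding out which cells you killed, because the whole aim rests on that. In inflamed mouse skin, Ly6G+ cells can carry the Csf1r reporter, F4/80 and CD68 and look mononuclear, all at once. Yet they lack CX3CR1 reporter expression, so they probably do not come from monocytes.

You may object that day ten is macrophage time. But these cells can accumulate after monocytes and outnumber them in the second week.

So repeat the stain with Ly6C and Ly6G added. Use clone 1A8 for Ly6G, since anti-Gr-1 binds both antigens. Gate live singlets, because doublets mimic mixed phenotypes. Exclude CD19+, CD90+ and NK1.1+ cells, and take the CD11b+ population.

Now comes the step that matters most. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells before you look at any macrophage marker. Then read GFP, F4/80 and CD68 within each against fluorescence-minus-one controls. One hundred minus the Ly6G+ percentage is the most your monocytes and macrophages could amount to, as the remainder may include eosinophils and dendritic cells. Do this on several days, into week two. Check doubtful populations in separate CX3CR1-GFP mice, and don't lean on surface CD115, which can be undetectable in digested inflamed skin.

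Next, recount both subsets after ablation. Expect that you may lose three quarters or more of all local CD11b+ cells. Clodronate liposomes can be just as broad. Compare tissue loss with that in mice given anti-Ly6G or an isotype control. Ly6G+ cells can make type I interferon and reactive oxygen species and can limit damage, so if removing them worsens your lesions, your aim may be targeting the wrong cell.

The full phenotype is known from only one viral skin model. If Ly6G+ cells prove rare in your ears, set this worry aside and choose your macrophage gene.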